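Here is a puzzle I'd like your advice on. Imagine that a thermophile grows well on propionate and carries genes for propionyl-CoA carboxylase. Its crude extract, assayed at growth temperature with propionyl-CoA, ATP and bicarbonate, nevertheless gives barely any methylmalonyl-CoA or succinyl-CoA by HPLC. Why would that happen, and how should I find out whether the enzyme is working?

An assay of CoA esters sees only product that is still attached to CoA. A hot crude extract can show little thioester and yet yield labeled free methylmalonate from [¹³C]bicarbonate. The evidence is thin, qualitative and confined to propionate-grown Desulfurella acetivorans at 55°C, so treat this as a risk for your organism.

The reason is unsettled. Heat and alkaline pH generally speed thioester hydrolysis, so product might be breaking down quickly. Alternatively, activity might be too weak for HPLC, with GC-MS picking up a little acid freed during workup.

Start with recovery, because it determines what to measure.

1. Add about 0.1 mM methylmalonyl-CoA to assay mix without propionyl-CoA. Incubate at assay temperature with and without extract.
2. Quench cold after 0, 1, 5 and 10 minutes, and quantify methylmalonyl-CoA, succinyl-CoA and free CoA. Equal loss in both series indicates chemical breakdown. For extract-dependent loss, identify the products.
3. If the spike survives, investigate activity and sensitivity, keeping HPLC if you obtain product linear with time and protein. If it becomes chiefly succinyl-CoA or succinate, follow those.

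If it hydrolyzes, or sensitivity remains inadequate, try the free acid first. This qualitative procedure is workable, though not shown to outperform direct assays.

4. Incubate extract at assay temperature in 100 mM Tris-HCl, pH 7.8, containing 1 mM propionyl-CoA, 40 mM NaH¹³CO₃ and 5 mM each of MgCl₂, dithioerythritol and ATP. Prepare one control without ATP and another without propionyl-CoA.
5. Stop portions at 0, 5 and 10 minutes, then dry under nitrogen at 70°C.
6. Add 50 μL MTBSTFA containing 1% tert-butyldimethylsilyl chloride and 50 μL anhydrous acetonitrile, and heat for 30 minutes at 70°C.
7. Analyze by GC-MS, with standards to tell methylmalonate from its isomer succinate and to correct for natural isotope abundance.

Conclude that the carboxylase is active if labeled methylmalonate rises over time and depends on both ATP and propionyl-CoA.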